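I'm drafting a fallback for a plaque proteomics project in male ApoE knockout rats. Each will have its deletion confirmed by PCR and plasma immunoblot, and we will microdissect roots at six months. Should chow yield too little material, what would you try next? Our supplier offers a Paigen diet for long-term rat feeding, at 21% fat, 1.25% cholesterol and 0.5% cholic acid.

Most people would suspect an incomplete knockout, but your immunoblots will cover that. My concern is giving a product intended for normal metabolism to animals with a bottleneck in handling it. Material that is usually carried away can then back up quickly enough to do acute harm. For your rats that material is dietary lipid, and seeking more plaque could leave you none to dissect.

Despite months of tolerance in wild types, this recipe can suddenly kill all your knockouts within two weeks, probably by overload leading to pulmonary edema. The evidence from different labs conflicts, so test your own line's tolerance before committing it.

Order a small batch of something milder, perhaps the 15% fat version, and feed a few knockouts for at least four weeks. Inspect them twice a day and sample lipids before feeding, around day five, then weekly. Return to chow if values keep shooting up, and euthanize any animal whose breathing is labored.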